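A genome analyst would naturally assume that reads matching the Alu repeat at an unexpected place reveal a new insertion. Yet ordinary 7SL RNA genes match Alu too. Real insertions in coding sequence are so scarce that a few such mistakes distort the list. Whenever the thing sought is rare, errors on commonplace material can rival it.

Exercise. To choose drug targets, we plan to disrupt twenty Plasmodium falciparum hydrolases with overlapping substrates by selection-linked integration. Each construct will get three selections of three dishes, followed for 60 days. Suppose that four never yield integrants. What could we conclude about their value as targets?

Solution. Here too, the rare class is recognised by a sign that ordinary cases sometimes give. Overlapping enzymes are often individually dispensable, and a construct that won't integrate mimics essentiality as 7SL mimics Alu. About one dispensable gene in six fails even with this effort, though that rate is imprecise. With just one essential gene, we would expect about three technical failures beside it, so most of our chemistry could be misdirected.

The four are therefore undetermined, and shouldn't be called likely essential. Search for verified knockouts, then excise the remaining candidates conditionally with DiCre. Confirm excision by PCR, compare growth with mock-treated controls over about four cycles, and accept a target as essential only if inactivation stops proliferation.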